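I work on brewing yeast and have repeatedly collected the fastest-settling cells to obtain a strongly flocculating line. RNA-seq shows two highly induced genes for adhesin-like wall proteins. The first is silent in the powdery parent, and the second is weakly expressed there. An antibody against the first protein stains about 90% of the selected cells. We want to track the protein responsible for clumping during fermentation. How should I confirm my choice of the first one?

Put both proteins through the same functional tests at the same time. Yeast cells display many wall proteins at once, and collecting clumps enriches whatever those cells carry. Your first protein could be unique to the line and coat nearly every cell while contributing nothing. The second could be the adhesin, with too little made in the parent to cause clumping.

1. Express the predicted binding domain of each protein.
2. Measure binding to yeast cells by flow cytometry in calcium-containing buffer, with a known flocculin domain and a nonbinding protein as controls.
3. Raise antibodies to both, and titrate them in a settling assay beside an irrelevant antibody. Use Fab fragments, since whole IgG can itself clump cells.
4. Stain the parent and selected line in two colors, using cross-adsorbed antibodies.

Track the protein whose surface presence, binding and inhibition agree, allowing that both may contribute. An antibody can miss the binding site, so failed inhibition alone settles little. A properly folded candidate that fails both functional tests is probably a passenger.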